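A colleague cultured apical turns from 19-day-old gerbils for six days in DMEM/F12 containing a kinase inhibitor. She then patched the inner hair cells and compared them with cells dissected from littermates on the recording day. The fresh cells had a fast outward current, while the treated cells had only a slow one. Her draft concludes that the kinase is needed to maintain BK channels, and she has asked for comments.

The comparison cannot support that conclusion, because six days in this medium should remove BK without any inhibitor. Millimolar calcium shuts most transducer channels at rest, and the cells lose the depolarising input that maintains their adult currents. They stay recordable for eight days or more, but BK is gone by around day 5. The immature inward rectifier I_K1 also reappears, growing to about 100 pA by day 8.

Adding a vehicle group is necessary but insufficient, since it too would have little BK left to lose. She should repeat both inhibitor and vehicle cultures with free calcium lowered to 40 µM, using roughly 2.2 mM HEDTA and confirming the concentration. This increases resting transducer current and protects BK better than 40 mM potassium does.

She should measure current near −25 mV at 0.7–1 ms after leaving −84 mV, and test for I_K1 by hyperpolarising from −64 mV. Evidence for the protection is limited, so she should check vehicle cultures against fresh cells. Extra loss with inhibitor would then be meaningful, although it could still reflect blocked transduction.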